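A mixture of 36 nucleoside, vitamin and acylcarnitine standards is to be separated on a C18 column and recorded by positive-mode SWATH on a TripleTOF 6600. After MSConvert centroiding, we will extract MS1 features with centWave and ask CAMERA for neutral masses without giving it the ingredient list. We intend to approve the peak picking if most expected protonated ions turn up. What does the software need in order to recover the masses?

The approval criterion counts one ion per compound, whereas inferring a mass takes at least two. A peak at m/z x could mean M = x − 1.0073 or M = x − 22.9892. A co-eluting peak 21.9819 higher marks the pair as protonated and sodiated, which fixes M.

Each ion forms its own trace, however, and centWave by default keeps only traces with three scans above 100. In these data, protonated ions mostly pass while roughly seven in ten adducts and fragments fail, possibly because they are less abundant. Your criterion would be met with half or more of the masses unassigned.

It follows that both traces must survive. Set `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01)`, where the zeros do most of the work.

Both must also share a CAMERA group, so loosen the `groupCorr` correlation cutoff, whose best value remains undetermined. Hold any singletons as tentative protonated ions, and base approval on how many of the 36 retain partners and receive correct masses.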